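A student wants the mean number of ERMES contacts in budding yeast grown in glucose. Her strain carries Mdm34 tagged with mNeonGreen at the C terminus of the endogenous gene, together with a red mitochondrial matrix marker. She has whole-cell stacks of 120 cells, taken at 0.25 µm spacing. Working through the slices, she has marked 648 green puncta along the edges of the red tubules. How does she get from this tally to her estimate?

Begin with what produces a punctum. Tagged molecules become visible as a spot wherever enough of them gather. The total T therefore consists of C clusters at mitochondria and S clusters elsewhere, so T = C + S. For n cells, the desired mean is C/n = (T − S)/n.

The term S matters when the reporter is C-terminally tagged Mmm1. That protein is anchored in the ER, and in around one cell in four it also gathers away from mitochondria without detectable partner subunits. Growth and the overall mean may still look ordinary, so each Mmm1 punctum needs checking against a mitochondrial marker.

Here the tag is on Mdm34, a subunit on the mitochondrial side, and the marked puncta already border mitochondria within single slices. Thus S is zero for this tally, and the ordinary average applies:

Mean = T/n = 648/120 = 5.4 foci per cell.

She should report that value with the spread among cells, and she needs neither a correction nor a new strain. As usual, it describes ERMES sites, leaves out contacts made by other tethers and does not demonstrate lipid transfer.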